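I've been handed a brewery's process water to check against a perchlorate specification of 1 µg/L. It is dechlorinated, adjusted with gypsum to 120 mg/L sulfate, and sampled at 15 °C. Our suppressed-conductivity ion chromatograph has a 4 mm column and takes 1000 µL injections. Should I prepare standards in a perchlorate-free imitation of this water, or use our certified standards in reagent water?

The choice is whether my calibrants should share the sample's bulk ingredients. When those ingredients interfere with detection, pure calibrants respond more strongly and the sample is underestimated. I remember that DNA from cat faeces can hide parasites from PCR in this way, which is why people compare control DNA in extract and in water.

For me the suspect is sulfate, whose tail could deform the small perchlorate peak. I might pass water that fails the specification.

With drinking water, perchlorate around 1 µg/L can come out 30–50% low, and bigger injections or smaller concentrations make it worse. Other labs' findings are uneven, and our column may behave differently, so I need to check. I'll choose the imitation water, matching chloride, sulfate, nitrate and carbonate, with standards bracketing 1 µg/L. Comparing its 1 µg/L standard with the reagent-water one should show any loss. Matching cannot restore a poor peak, so if I can't quantify at that level, I'll use mass spectrometry.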